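Anyone running a binding assay would assume that whatever excess unlabelled antibody fragment displaces was bound to the receptor. But when the labelled fragment carries a cell-penetrating peptide, binding can fall even on receptor-negative cells, possibly through competition for nonspecific contacts. A blocker's unadvertised work gets credited to its advertised target. That brings me to your proposal.

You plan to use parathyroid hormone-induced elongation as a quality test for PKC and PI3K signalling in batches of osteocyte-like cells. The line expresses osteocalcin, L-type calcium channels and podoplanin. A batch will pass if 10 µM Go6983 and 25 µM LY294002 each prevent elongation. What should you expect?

You too are defining a target's activity by what a blocker removes, side effects included. Your kinases stand where the receptor stood, and L-type channels, which both drugs reportedly affect, stand for the nonspecific sites. Expect responsive batches to pass, probably through that common off-target, whatever the state of either kinase.

Repeats, viability and reduced phosphorylation won't tell you why elongation stopped. Before adopting the test, please try an unrelated PKC inhibitor, the activator PMA alone, and the channel blockers nifedipine and diltiazem. Add wortmannin at up to 1 µM, replenishing it as it decays. If phospho-Akt stays suppressed and the cells still elongate, don't use elongation to certify PI3K.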